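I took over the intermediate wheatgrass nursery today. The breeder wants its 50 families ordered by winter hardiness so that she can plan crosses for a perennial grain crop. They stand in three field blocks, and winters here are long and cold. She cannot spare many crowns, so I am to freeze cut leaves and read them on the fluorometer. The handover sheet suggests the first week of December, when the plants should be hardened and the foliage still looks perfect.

I should collect in late winter, after weeks of natural frost and before any spring growth, taking only undamaged leaves. December foliage is appealing, but in wheat and triticale, early samples track survival weakly at best. The photosynthetic membranes may need real freezing episodes before they reflect the whole plant, although that explanation is unproven. Hardening pots above zero would not be a dependable shortcut.

In February, then, I will gather about ten sound leaves per family across the blocks and bag them with ice for nucleation. The dark freezer will run from 0 to −18 °C at 1.5 °C per hour, stay there four hours, and return to 2 °C equally slowly. After 30 minutes of dark adaptation at room temperature, a saturating pulse will give me Fo, F300 at 300 µs, FJ at 2 ms, and Fm.

My spreadsheet needs φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo). Fv/Fm alone is less consistent, so I will favor families that score high on four indicators.

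- Trapping is TRo/CS = φPo × Fo.
- Electron transport is ETo/CS = TRo/CS × (1 − VJ).
- Reaction-center density is expressed both as RC/CSo = φPo × (VJ/Mo) × Fo and as RC/CSm = φPo × (VJ/Mo) × Fm.

How will I know that I waited long enough? Across family means for that date, each indicator should fall as dissipation, Fo − TRo/CS, rises, with correlations of roughly −0.4 to −0.8. Mixed or positive signs send me back for a later collection. If the signs are right, I will also look for positive correlations with ETo/RC = (Mo/VJ)(1 − VJ), treating their absence only as a warning of field injury.

These rules were derived retrospectively in annual cereals and may not hold for wheatgrass. I will spend the few available crowns on freezing and regrowth tests of the top and bottom families.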